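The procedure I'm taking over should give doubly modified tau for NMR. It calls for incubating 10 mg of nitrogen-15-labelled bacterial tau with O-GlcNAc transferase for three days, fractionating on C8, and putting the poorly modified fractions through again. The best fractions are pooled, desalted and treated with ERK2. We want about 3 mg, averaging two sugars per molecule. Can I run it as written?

Two enzymes that each leave a mixture, and a separation that depends on a tiny retention difference, make me pause. Variation from one reaction can smear out the difference needed to select the product of the other. With tau, even four or five phosphates leave C8 unable to enrich O-GlcNAc detectably, probably because the many phosphoforms overlap.

For that to happen, though, the phosphates must be present during chromatography. My tau comes from bacteria and meets ERK2 only after the last C8 run, so both separations handle unphosphorylated protein, which does enrich. The sugar will then barely change ERK2's total phosphate count.

The procedure is ready, and its target is realistic. I'll do both rounds, combine the rich fractions, and phosphorylate the desalted pool at 100 µM for five hours at 37°C.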